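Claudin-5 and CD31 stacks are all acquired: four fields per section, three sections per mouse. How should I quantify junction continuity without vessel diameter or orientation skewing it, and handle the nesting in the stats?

Measure continuity as the fraction of junction length that is claudin-5 positive, in 3D. Using junction length as the denominator largely removes the diameter effect.

1. Blind the files, subtract background and resample to isotropic voxels. Segment vessels from CD31 alone, filling the lumens, and extract centrelines, diameters and angles.
2. Trace the junctional CD31 ridges with a tubeness filter or SNT in Fiji, then sample claudin-5 within about 0.5 µm. Tracing claudin-5 itself would miss the gaps.
3. Apply one threshold rule throughout. Report percent positive length, with gaps per 100 µm as a secondary measure, ignoring gaps below your resolution.
4. Keep segments within about 30 degrees of the imaging plane, since axial blur hides gaps, and analyse capillaries under about 8 µm separately.

If CD31 is too diffuse to trace junctions, use claudin-5 coverage of the vessel surface within diameter bins, and call it coverage.

The mouse is your experimental unit. With your balanced design, I'd pool positive and total lengths within each section, average the three sections, and compare mice by Welch's t test or ANOVA. To adjust for geometry, use a segment-level mixed model such as continuity ~ group + diameter + angle + (1 | mouse/section/field), with Kenward-Roger degrees of freedom. Either way, plot one point per mouse.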